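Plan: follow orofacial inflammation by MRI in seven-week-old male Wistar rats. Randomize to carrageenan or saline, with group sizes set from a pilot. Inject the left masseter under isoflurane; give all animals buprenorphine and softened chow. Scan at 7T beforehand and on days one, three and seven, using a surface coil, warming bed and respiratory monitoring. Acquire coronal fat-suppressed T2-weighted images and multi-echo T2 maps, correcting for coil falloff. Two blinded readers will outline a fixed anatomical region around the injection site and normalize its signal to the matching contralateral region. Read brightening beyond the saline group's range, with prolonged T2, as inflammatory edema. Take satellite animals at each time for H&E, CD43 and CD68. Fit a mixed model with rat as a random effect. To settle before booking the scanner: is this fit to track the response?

Let's start with what makes a muscle bright on these images. Carrageenan makes vessels leak, water collects between fibers, and T2 lengthens. Healthy muscle has a short T2 at 7T, so we should get good contrast, and a rat masseter is large enough to outline. What else could produce that brightening?

The needle and injected fluid could, particularly on day one, but the saline group receives both, and we only count signal beyond its range. Fat is bright too, but it is suppressed in the weighted images, and substantial fatty replacement within a week is unlikely. A surface coil could favor one cheek when the head tilts. However, we correct for falloff and also require prolonged T2, which depends on decay across echoes and is largely independent of receive sensitivity.

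Next we should question the reference side, since a sore rat may shift its chewing to the right. Softened chow reduces that load, and any resulting change should be small beside carrageenan edema. Baseline scans and absolute T2 values would also reveal a drifting reference. Buprenorphine and isoflurane might dampen inflammation somewhat, but both groups receive them, and neither is likely to abolish the response. Growth over the week is likewise shared with the controls.

That leaves timing and meaning. Swelling may peak within hours, so we might miss its maximum, but days one, three and seven suit following the established response and its resolution. T2 alone cannot tell us which cells are present, and regenerating muscle can also stay bright. The satellite animals cover this, with H&E showing injury and repair, CD43 showing recruited leukocytes, including rat neutrophils, and CD68 showing macrophages.

I am fairly confident that the risk of mistaking an artifact for inflammatory edema is low, because each plausible source is either small or already checked by the design. We should book the scanner and go ahead as planned.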